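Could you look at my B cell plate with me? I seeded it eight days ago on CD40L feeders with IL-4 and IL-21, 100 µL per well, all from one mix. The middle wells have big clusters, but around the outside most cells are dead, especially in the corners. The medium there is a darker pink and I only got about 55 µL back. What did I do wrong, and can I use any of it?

This looks like evaporation. Your outer wells lost nearly half their volume, concentrating the salts enough to kill the cells, and corners dry fastest. The darker pink fits concentrated, more alkaline medium. Since the middle grew well from the same mix, your cells, feeders and cytokines are fine.

You can use the inner wells if their volume is still near 100 µL and viability is good. Check the second ring in particular, as partial drying can slow growth and inflate antibody concentrations. Exclude the outer wells, and repeat any condition that sat only there. If you're keeping the healthy wells going, feed them today or split them onto fresh feeders.

Next time, seed only the inner 60 wells and fill the outer 36 with 200 µL of sterile PBS. Culture in 200 µL, and gently replace half with fresh cytokine medium every three or four days. Keep the plate at the back of the incubator. If you need all 96 wells, use a plate with a fillable moat or a vented box with a dish of sterile water inside.

Check the incubator's water pan today, since other cultures may be drying too. If it's full, look at the door seal, then weigh a plate of PBS over a few days there and in a quieter incubator to see which loses less.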